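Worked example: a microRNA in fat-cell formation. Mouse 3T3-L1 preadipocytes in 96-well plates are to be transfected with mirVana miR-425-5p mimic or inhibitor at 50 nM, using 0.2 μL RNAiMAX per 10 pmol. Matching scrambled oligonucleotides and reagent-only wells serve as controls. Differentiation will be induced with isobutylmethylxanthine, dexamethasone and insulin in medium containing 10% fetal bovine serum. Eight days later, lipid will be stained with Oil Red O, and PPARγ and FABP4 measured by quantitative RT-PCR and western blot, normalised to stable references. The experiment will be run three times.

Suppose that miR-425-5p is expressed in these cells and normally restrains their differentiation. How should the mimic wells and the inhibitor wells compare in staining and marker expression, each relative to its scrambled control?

Let's start with what each well receives. Assuming 100 μL of medium, 50 nM gives us 5 pmol of oligonucleotide and 0.1 μL of RNAiMAX. Across roughly 10,000 to 20,000 cells, that is around two hundred million molecules per cell. The lipid dose is lean, but even if only 0.01% reaches the cytoplasm, we have about 20,000 copies against perhaps hundreds to a few thousand of the endogenous microRNA. Both oligonucleotides can plausibly do their jobs.

Could toxicity mislead us? Losing cells would reduce Oil Red O staining and could impair differentiation by breaking confluence. But 50 nM is an ordinary dose, the lipid exposure is low, and each scrambled control carries the same burden. We would need substantial sequence-specific killing to distort that comparison, and nothing here suggests it. Reagent-only wells will reveal general oligonucleotide toxicity, normalised markers are less sensitive to cell loss, and toxicity would hardly explain increased differentiation with the inhibitor.

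Next we set persistence against the eight-day wait. Roughly two rounds of clonal expansion dilute the oligonucleotides about fourfold, and their activity may fade over several days to a week. However, the PPARγ and C/EBPα programme is established in the first two to four days and then sustains itself. Provided we transfect shortly before induction, we cover that window, and the day-eight measurements retain the consequences.

We should therefore expect mimic wells to show less Oil Red O staining and lower PPARγ and FABP4 mRNA and protein than their scrambled control. Inhibitor wells should show more staining and higher expression of both markers than theirs. The inhibitor's effect may be smaller, because it can only remove the restraint already present and well-differentiating controls leave less room for an increase. Both scrambled controls should resemble the reagent-only wells.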